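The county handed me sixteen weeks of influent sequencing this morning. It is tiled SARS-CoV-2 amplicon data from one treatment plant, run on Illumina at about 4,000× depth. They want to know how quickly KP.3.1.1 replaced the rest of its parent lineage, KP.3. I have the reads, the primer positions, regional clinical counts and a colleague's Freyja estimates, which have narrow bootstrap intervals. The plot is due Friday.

Before plotting, I need to ask what those estimates assume. Freyja gives each lineage one barcode, but people shed genomes with extra mutations, some shared with the neighboring lineage. The fit can absorb that mismatch by moving abundance between parent and child, in either direction. My depth is no protection, and every bootstrap reuses the same barcodes.

So I should estimate individual haplotypes first and apply lineage labels last. I'll give WEPP the reads, primers, reference and a complete, labeled mutation-annotated tree covering these weeks, inferred ancestors included. It places reads by parsimony, selects candidate genomes and fits their proportions to the allele frequencies. Then I'll sum into two nonoverlapping groups: KP.3.1.1 with its aliased descendants, and all remaining KP.3.

If indistinguishable haplotypes fall on both sides, I must report the groups pooled. I'll also inspect large allele residuals and compare with the clinical curve, allowing about a week's lag. The method's validation is still limited, so I'll simulate this split using real genomes. Mixing lineage roots would hide the very error I am testing for.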